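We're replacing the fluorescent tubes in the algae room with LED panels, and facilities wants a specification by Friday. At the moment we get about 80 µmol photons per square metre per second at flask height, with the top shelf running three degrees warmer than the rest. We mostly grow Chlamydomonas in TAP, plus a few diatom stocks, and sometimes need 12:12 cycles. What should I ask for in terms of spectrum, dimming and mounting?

Ask for dimmable white panels delivering at least 200 µmol photons per square metre per second at flask height, and run them at your usual 80.

- Specify 4000 to 5000 K broad-spectrum white, which suits both organisms and stays reasonably close to fluorescent light.
- Require flicker-free, constant-current dimming to 10% or lower, with separate controls per shelf so the diatoms can sit at 20 to 40 µmol. Timers should switch fully off and survive power cuts.
- Mount IP65 panels about 30 to 40 cm above the flasks, with uniformity within 10%. Put drivers outside the room and leave air gaps, which should help the warm top shelf.

Add blackout curtains around the 12:12 shelves. Trial one shelf first, checking it with a quantum sensor suitable for LEDs and comparing growth rates.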